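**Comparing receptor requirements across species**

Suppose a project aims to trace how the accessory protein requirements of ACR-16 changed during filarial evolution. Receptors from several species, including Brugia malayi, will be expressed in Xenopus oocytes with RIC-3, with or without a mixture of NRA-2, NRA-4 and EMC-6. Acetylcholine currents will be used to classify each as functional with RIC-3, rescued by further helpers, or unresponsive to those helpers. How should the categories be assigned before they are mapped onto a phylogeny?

A tree built from those two conditions could mark a rescuable receptor as unresponsive, and so misplace an evolutionary change. B. malayi ACR-16 gives small currents when either NRA-2 or EMC-6 accompanies RIC-3, but less current or none when these helpers are pooled. Whether other silent receptors share this behavior must be checked species by species. Some ACR-16 receptors that already function actually benefit from NRA-2 plus NRA-4.

For each receptor, use one oocyte batch to compare RIC-3 alone, RIC-3 with each helper separately, and RIC-3 with the mixture. The C. elegans helpers are suitable, with 12.5 ng of each cRNA in 50 nL. Apply 100 µM acetylcholine on day two, alongside a proven relative. Repeat on day three, since some weaker receptors are still gaining current. Confirm the best condition in a second batch. Where all test conditions are silent, pairs are worth trying next.

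Score a receptor that is silent with RIC-3 as rescued whenever any addition reproducibly yields current, even if the full mixture fails, and map those scores.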